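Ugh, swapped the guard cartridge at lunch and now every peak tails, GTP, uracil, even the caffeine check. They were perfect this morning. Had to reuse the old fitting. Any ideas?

My bet is the reused fitting. If its ferrule was swaged in a different port, the tubing can stop short of the bottom of the new one, leaving a small dead volume. That makes everything tail, including uracil and caffeine, which points to plumbing rather than chemistry.

Stop the flow and remake the connection with a fresh fingertight PEEK fitting, pushing the tubing fully home while you tighten. If there's a steel ferrule locked on, replace that piece of tubing, since the ferrule won't move. Check that the end is cut square, then run the pump and look for weeping with a tissue.

If it still tails, the cartridge may be badly seated or defective. The quickest test is to remove the guard and holder, connect straight to the column with the new fitting, and inject caffeine. Sharp peaks put the fault in the guard assembly, so reseat the cartridge, check its type and direction, and try another if needed. If it tails without the guard, remake any other connection you disturbed, then try a spare column in case the inlet was damaged during the swap.

Compare with this morning's run as you go. Dead volume hurts early peaks most, so uracil is your most sensitive sign that it's fixed.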